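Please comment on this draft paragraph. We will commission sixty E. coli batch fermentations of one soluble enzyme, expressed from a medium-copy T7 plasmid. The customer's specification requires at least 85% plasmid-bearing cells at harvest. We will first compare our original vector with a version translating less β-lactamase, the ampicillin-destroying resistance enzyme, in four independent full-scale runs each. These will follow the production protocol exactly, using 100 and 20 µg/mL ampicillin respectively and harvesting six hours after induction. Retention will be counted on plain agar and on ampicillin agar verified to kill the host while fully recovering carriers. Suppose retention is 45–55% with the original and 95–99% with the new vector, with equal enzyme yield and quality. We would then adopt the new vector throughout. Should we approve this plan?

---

Your comparison uses the production scale, protocol and harvest time, so little is being extrapolated. What it takes on trust is that the ratio of colonies represents the ratio of cells in the fermenter. If it doesn't, could a failing culture score 95–99%?

Strong T7 expression is known to leave some cells unable to form colonies, and those would vanish from both plates. However, the cells damaged by expression are the ones carrying the plasmid. Losing them enriches the count for plasmid-free cells and makes retention look worse. That might exaggerate the original vector's problem, but it would hardly give the new one a false pass.

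A false pass needs plasmid-free cells to grow on ampicillin, perhaps sheltered by β-lactamase from the broth or neighbouring colonies. But a dense culture is diluted enormously before plating, your agar is verified in both directions, and sheltering should favour the original vector, which makes more of the enzyme. Real improvement explains the result much better.

It may seem odd that doubling retention leaves yield unchanged. That could happen if plasmid-free cells multiply late, after the carriers have made most of the product. Alternatively, each new carrier might make somewhat less. Neither changes the decision, because the customer specifies retention and you will have measured equal yield and quality directly.

The vector and ampicillin dose also change together, so you cannot credit the improvement to the vector alone. But you are choosing between two complete processes, and separating their ingredients would not help you choose. Likewise, if 20 µg/mL ran out early enough to matter, these very runs would reveal it at harvest.

Finally, four runs cannot guarantee sixty, but four independent results lying within four points of each other, all at least ten points above the limit, give little reason to expect a marginal process.

I am confident that the plan is sound. Approve it as written and, given those results, adopt the new vector at the 20 µg/mL ampicillin with which it was tested.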